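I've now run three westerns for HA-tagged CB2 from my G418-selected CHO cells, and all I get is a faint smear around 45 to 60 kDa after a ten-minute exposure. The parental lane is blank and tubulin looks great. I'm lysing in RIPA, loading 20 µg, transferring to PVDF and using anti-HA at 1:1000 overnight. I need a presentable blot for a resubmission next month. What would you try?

That smear is probably your receptor. CB2 is about 40 kDa before glycosylation, and the blank parental lane argues that the signal is specific. Your main problem is likely low abundance, so I'd enrich the receptor and collapse the smear in the same experiment.

1. Make crude membranes from two or three 10 cm dishes. Homogenise in hypotonic buffer with protease inhibitors, clear at 1,000 g, then pellet at 40,000 g or more for 30 minutes. Solubilise in 1% dodecyl maltoside for an hour at 4 °C, clear again and load 30 to 50 µg.

2. Don't boil the samples, because GPCRs aggregate. Use reducing sample buffer at 37 °C for 20 to 30 minutes. If you have been boiling, this alone may make a large difference.

3. Treat half with PNGase F for one to two hours at 37 °C, skipping the kit's boiling step. A sharper band near 40 kDa will be easier to see and confirms glycosylation.

4. Improve detection with a good monoclonal such as 3F10 or C29F4, fresh secondary and a high-sensitivity ECL substrate. Include a known HA-tagged protein, since tubulin says nothing about your HA antibody.

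On the next gel, compare your current lysate with membranes with and without PNGase F, alongside parental membranes and cells transiently transfected with the same construct. If the known HA control is faint, fix detection. If the transient is strong and the stable stays weak, the line is expressing poorly, which is common in G418-selected pools.

In that case, immunoprecipitate from 0.5 to 1 mg of lysate with anti-HA beads and blot with an antibody from another species, because heavy chain at 50 kDa would sit on your signal. Overnight sodium butyrate at 2 to 5 mM may also boost expression, but state that in the legend. Thaw an early vial now, since recloning would be tight for your deadline.

For the figure, show parental, untreated and deglycosylated lanes together. A broad band is perfectly publishable for a GPCR.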